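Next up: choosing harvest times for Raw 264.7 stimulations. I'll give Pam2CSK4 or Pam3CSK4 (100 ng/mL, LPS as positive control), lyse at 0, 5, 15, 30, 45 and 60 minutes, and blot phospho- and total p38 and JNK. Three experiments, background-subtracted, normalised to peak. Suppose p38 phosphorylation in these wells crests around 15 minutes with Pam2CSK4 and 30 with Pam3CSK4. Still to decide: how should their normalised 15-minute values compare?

The normalised 15-minute value should be higher for Pam2CSK4. It will be at or near 1, or 100% of its peak, while the Pam3CSK4 value will be below 1 and will climb to about 1 at 30 minutes.

This follows from the normalisation. Each phospho-p38 signal is background-subtracted, corrected for total p38 and divided by the maximum of its own time course. At 15 minutes the Pam2CSK4 wells are at their crest, whereas the Pam3CSK4 wells are still rising. The peak times alone don't give the size of the gap, which will be large if the Pam3CSK4 response rises late and steeply, and modest if it is already nearing a plateau. The Pam2CSK4 mean may fall slightly below 1 if one of the three experiments peaks at a neighbouring time point.

Could unequal effective doses matter? The same 100 ng/mL is roughly 80 nM Pam2CSK4 and 65 nM Pam3CSK4, but they act through different receptor pairs, TLR2/6 and TLR2/1, and need not be equally potent. A weaker stimulus can peak later, so dose might contribute to the lag. That would matter for a claim that one receptor pair intrinsically signals faster. Here I am choosing harvest times for these ligands at these doses, and any effect of potency is already included in the 15- and 30-minute crests. It cannot change the ordering of the 15-minute values.

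Since each curve is scaled to its own peak, the comparison describes how far each response has progressed, and absolute signal strength drops out. I'll keep the full series for the kinetics and read JNK timing from its own blots. For single harvests at peak p38 phosphorylation, I'll use 15 minutes for Pam2CSK4 and 30 minutes for Pam3CSK4.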